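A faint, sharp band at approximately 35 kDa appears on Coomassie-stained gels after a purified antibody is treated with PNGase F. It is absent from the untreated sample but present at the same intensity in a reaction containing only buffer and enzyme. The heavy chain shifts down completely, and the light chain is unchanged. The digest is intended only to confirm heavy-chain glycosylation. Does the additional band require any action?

No action is needed. The band is PNGase F itself, which runs at about 35 kDa, as its equal intensity in your enzyme-only control confirms. The complete heavy-chain shift shows that the chain was N-glycosylated and the digest worked, while an unchanged light chain is normal for most antibodies.

Label the band as PNGase F and keep the enzyme-only lane in the figure so nobody mistakes it for an antibody fragment.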